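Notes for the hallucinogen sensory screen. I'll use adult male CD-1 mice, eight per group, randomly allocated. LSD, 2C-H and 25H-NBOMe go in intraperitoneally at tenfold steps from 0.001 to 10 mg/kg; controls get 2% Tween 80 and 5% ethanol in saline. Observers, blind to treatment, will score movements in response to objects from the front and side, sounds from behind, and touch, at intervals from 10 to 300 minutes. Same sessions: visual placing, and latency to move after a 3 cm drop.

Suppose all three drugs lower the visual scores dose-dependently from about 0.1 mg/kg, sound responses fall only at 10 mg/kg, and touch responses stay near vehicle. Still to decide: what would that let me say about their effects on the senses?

Each score requires the mouse to detect a stimulus and then move, so sedation or motor impairment could lower it. That should depress responses across the senses, however, and at 0.1–1 mg/kg the mice still respond normally to sound and touch. General incapacity is therefore an unlikely explanation, and normal drop latency would reinforce that.

I could say that all three drugs preferentially impair visually guided responses, with sound responses affected only at roughly hundredfold higher doses and touch responses spared over this range. I would report this as a dose-dependent visual sensorimotor deficit, since the scores do not separate seeing from visual attention or demonstrate hallucinations.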